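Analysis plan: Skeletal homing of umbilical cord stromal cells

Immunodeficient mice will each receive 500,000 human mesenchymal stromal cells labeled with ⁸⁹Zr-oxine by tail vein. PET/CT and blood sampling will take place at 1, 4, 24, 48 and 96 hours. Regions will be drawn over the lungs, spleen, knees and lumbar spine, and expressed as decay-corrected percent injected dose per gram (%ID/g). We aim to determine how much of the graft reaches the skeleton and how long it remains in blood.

Primary estimates will come from mice treated with deferoxamine throughout imaging. Otherwise, ⁸⁹Zr from dying cells would circulate and bind bone, exaggerating both outcomes, potentially severalfold. Killed-cell and free-isotope groups can demonstrate that error but cannot eliminate it.

1. Treatment will be 50 mg/kg intramuscularly, beginning 30 minutes before cell injection and continuing three times daily through 96 hours. Early dosing catches metal before bone fixes it, and repeated dosing covers continuing release. Legs will be alternated, and the injections will be included in the animal protocol.
2. A parallel group will receive cells without deferoxamine. Untreated minus treated uptake will estimate removable background. We expect little separation through four hours, followed by rising bone signal in untreated mice and a decline after about a day in treated mice. Lung curves should agree, while other organs may read somewhat lower with treatment.
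3. Beforehand, we will compare label retention by live cells in deferoxamine and buffer, at 30 minutes and after longer incubations. Detergent lysis will provide the release control. Equal retention is required.
4. Mice given free ⁸⁹Zr, with and without treatment, will show how much background escapes chelation.
5. Human-specific blood qPCR will be converted using %ID/g = 100 × cells per gram ÷ cells injected. The ratio of the radioactivity and qPCR areas under the curve should approach one. Correlation will not count as validation, because it ignores errors of scale.
6. Marrow and bone will be counted separately at necropsy. Homing will be inferred from marrow signal that survives chelation.

Support for this regimen is limited to small, short mouse experiments, with qPCR confirmation only in blood. We will therefore pilot tolerability and check that kidney function is normal and iron depletion does not affect our question. Residual signal will not be equated with living cells, since engulfed debris may retain label.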